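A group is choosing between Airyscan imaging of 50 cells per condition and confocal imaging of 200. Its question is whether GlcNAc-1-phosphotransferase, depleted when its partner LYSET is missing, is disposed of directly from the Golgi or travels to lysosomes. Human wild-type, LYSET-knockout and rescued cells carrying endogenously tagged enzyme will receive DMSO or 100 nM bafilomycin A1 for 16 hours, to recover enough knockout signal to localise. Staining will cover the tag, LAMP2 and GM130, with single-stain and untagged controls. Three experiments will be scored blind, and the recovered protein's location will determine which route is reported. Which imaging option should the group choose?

Golgi and lysosomes can usually be distinguished by confocal microscopy, although Airyscan helps where they crowd together near the nucleus. Either would show where the enzyme sits after sixteen hours of bafilomycin. Is that where it would ordinarily have been destroyed?

Using an inhibitor to reveal a destination works when it stops degradation while leaving delivery intact. Bafilomycin suits the question of whether turnover depends on acidification. However, the proton pump it blocks also acidifies endosomes and the late Golgi, and this enzyme is a Golgi resident whose retention and sorting are the very things under study. Sixteen hours allows those processes to be substantially disturbed.

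A Golgi signal could therefore mean local disposal was blocked, or that enzyme bound for lysosomes was stranded on the way. A LAMP2 signal could reflect the normal route, or displacement caused by the drug. Sharper images and more cells would leave both ambiguities intact.

Would the controls resolve them? Wild-type and rescued cells could expose gross displacement, but their enzyme has LYSET to retain it, so they cannot show how the drug affects unpartnered enzyme. The DMSO knockout has too little signal to supply that comparison. Endogenous tagging, staining controls and blinding deal with overexpression, false signal and bias, but none tests the route.

The recovery step needs to change. Leupeptin, E-64d and pepstatin A inhibit lysosomal proteases without directly collapsing pH gradients, so they are much less likely to disturb Golgi exit. If knockout signal accumulates inside LAMP2 compartments under that treatment, the group can report lysosomal delivery. If it does not, they should leave the route unresolved, since incomplete inhibition could also explain the absence.

With three experiments as the replicates, quadrupling the cell count probably adds less than separating faint lysosomal puncta from adjacent Golgi. The group should use Airyscan on 50 cells per condition, with lysosomal protease inhibitors replacing bafilomycin as the treatment that decides the route.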